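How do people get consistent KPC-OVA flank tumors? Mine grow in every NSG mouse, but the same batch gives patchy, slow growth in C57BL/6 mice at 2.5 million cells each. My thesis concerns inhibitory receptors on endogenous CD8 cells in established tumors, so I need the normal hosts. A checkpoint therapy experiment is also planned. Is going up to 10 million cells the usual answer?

That pattern suggests immune rejection, which extra cells may not overcome. Try a single 200 µg intraperitoneal injection of depleting anti-CD8 when you inoculate. Clone 2.43 is common, and one dose can be enough for all the mice to grow tumors.

Removing the very cells you study sounds self-defeating, but they come back. Around week three, you can expect heavy CD8 infiltration with exhaustion markers such as PD-1 and LAG-3. The antigen outlasts the antibody, which probably gives returning cells their chance to respond. Confirm the initial drop in blood and track the rebound weekly, using a staining clone that is not masked.

Be more cautious with your therapy experiment. Radiation plus anti-CTLA4 can lose its ability to cure when the response to implantation is briefly blocked, although beginning it three weeks after anti-CD8 is an untested case. Run undepleted mice on the same therapy and stain both groups' tumor-specific cells for CD103.

This comes from one laboratory's model, so check take, growth and infiltration against isotype controls before committing your thesis cohort.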